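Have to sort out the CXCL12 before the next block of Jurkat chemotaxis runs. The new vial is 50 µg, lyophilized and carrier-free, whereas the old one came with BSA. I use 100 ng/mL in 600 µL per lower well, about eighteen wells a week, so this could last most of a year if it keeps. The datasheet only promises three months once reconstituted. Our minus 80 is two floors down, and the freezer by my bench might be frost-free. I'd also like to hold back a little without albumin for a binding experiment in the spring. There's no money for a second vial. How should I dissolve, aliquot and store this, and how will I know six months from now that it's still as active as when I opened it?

I'll make a concentrated stock without albumin, set a little aside, and freeze the rest with BSA in single-use aliquots at minus 80. Each well takes 60 ng, so I need about 1.1 µg a week.

First I'll spin the vial and let it reach room temperature before opening. Unless the datasheet specifies otherwise, I'll add 500 µL of sterile water for 100 µg/mL and let it dissolve for 15 minutes without vortexing. Five 10 µL portions go into low-binding tubes for the binding experiment, kept concentrated to limit losses to the plastic. I should check that 5 µg is enough before adding any BSA.

The remaining 450 µL gets 4.05 mL of sterile PBS with low-endotoxin BSA, 0.1% final, giving 10 µg/mL. That makes about 37 aliquots of 120 µL, each enough for 12 mL of medium, or eighteen wells with some spare. So I have nearer nine months than a year. If I split the week's wells across days, I'll make smaller aliquots.

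Everything gets snap-frozen and goes downstairs, ideally split between two freezers. One trip a week beats risking defrost cycles by my bench. I'll thaw on ice, dilute on the day and never refreeze. Three months is what the supplier guarantees, and stored this way it will probably last considerably longer.

To check, I'll run a baseline now from a frozen aliquot at 0, 1, 3, 10, 30, 100 and 300 ng/mL in triplicate, recording the percentage of input cells migrated and comparing with any old stock left. I'll repeat it at three and six months, allowing two aliquots each time. The low doses matter because 100 ng/mL may be near the plateau and hide a loss.

I'll also freeze early-passage Jurkats now for those checks. A reproducible rightward shift of about threefold suggests weaker chemokine, and I'd adjust the dose. A lower maximum would send me to the cells and their CXCR4 first. One albumin-free aliquot gets tested before the spring experiment.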